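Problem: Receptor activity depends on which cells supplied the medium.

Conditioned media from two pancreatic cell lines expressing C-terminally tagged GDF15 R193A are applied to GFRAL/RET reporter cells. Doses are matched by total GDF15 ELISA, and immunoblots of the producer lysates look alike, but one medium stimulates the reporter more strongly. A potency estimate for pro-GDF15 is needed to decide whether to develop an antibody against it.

Cause: Conditioned medium contains whatever the producer's proteases make of the construct. Removing the usual cleavage site may protect it in one line while another cuts elsewhere. R193A, for example, resists processing in SW480 but yields mature-sized protein in Caco-2. A total ELISA does not separate these forms, and lysates can show only precursor despite cleavage, so apparent precursor potency may belong to a smaller product. Evidence for this escape is narrow, and your pancreatic lines need their own check.

Remedy:

1. Inspect the entire precursor for two arginines separated by two residues, treating each match as a candidate that folding might conceal. Include the mature domain, where residues 209–212 form a proposed but untested backup site.

2. Allow 0.11 kDa per residue, plus tags and glycans, for each product, and confirm that it retains the detection epitope. Cleavage at the backup site would trim under 2 kDa from the mature chain, so a normal-looking band does not locate the cut.

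3. Express empty vector, wild type and R193A in both producers and in SW480. Blot their reduced media for the tag, including the batches used on the reporter. This is the decisive check. Look for precursor near 35–40 kDa and mature protein near 12–15 kDa.

4. Divide mature signal by the combined mature and precursor signals. Judge each mutant against wild type from the same line, and remember that matrix retention of precursor can inflate the result.

5. If the small band remains, treat producers separately with convertase and metalloproteinase inhibitors. Identify the product's N-terminus, or test a double mutant after verifying its secretion.

6. Repeat the dose response using medium with negligible mature protein, switching producer or construct as needed. Include matched empty-vector medium to reveal background activity.

Base the antibody decision on that repeat, since activity from a mixture cannot be assigned to the precursor alone.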